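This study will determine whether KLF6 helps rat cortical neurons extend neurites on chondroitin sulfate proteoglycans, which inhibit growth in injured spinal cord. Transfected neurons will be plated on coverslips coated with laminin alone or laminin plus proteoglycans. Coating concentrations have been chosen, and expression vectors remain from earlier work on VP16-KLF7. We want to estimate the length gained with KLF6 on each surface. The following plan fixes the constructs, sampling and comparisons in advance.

**Constructs.** All primary estimates will come from untagged wildtype KLF6, expressed from a CMV vector with its stop codon intact and no VP16 domain. The control will be the same vector carrying EBFP. We exclude KLF6-2A-mCherry because that format can forfeit well over half of the growth response, despite being suitable for VP16-KLF7. A weakened construct could be misread as an inability to overcome the inhibitory coating.

**Labeling.** Every transfection will contain equal total DNA, divided into four parts KLF6 or EBFP plasmid and one part separate EGFP plasmid. Neurons receiving the marker alone should shrink the estimate by under a tenth, which is much the smaller risk. Sister coverslips will be immunostained for KLF6, and the mixture will be revised if green neurons often lack elevated protein.

**Sampling.** Cultures will come from at least three litters at about postnatal day 7, when intrinsic growth has slowed. They will be fixed on the third day. For each combination of plasmid and surface, we will trace βIII-tubulin in no fewer than 200 EGFP-positive neurons.

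**Comparisons.** Each culture contributes one mean per condition. We will subtract the EBFP mean from the KLF6 mean on each surface and summarize those differences across litters. The laminin result will show whether KLF6 is active in our hands.

**Amendments.** A linked reporter may be substituted only after being tested alongside the untagged gene on laminin. Its retained activity, defined from mean lengths as (linked − control)/(untagged − control), must be near one. Fluorescence and band size cannot establish this. Any null finding with tagged KLF6 triggers an untagged repeat.

**Uncertainty.** The size of the 2A loss is approximate, its cause is unresolved, and support for it is narrow. The amendment test would establish whether it applies under our conditions.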